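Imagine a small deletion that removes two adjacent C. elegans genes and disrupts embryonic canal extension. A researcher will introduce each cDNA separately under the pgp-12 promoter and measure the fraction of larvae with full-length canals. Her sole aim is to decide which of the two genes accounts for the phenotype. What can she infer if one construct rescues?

Work backward from a rescued animal. Its canals extend because the transgene supplies a product that replaces the missing function, and because enough of that product reaches a place where it can work in time. Rescue thus implies two things: the cDNA supplies the right function, and at least one expressing cell is an adequate source.

Turning the second statement into a named cell requires knowing every cell in which the promoter is active while the gene is needed. That is where pgp-12 causes difficulty, since its existing reporters show expression in additional embryonic tissues. A claim of autonomy would need a driver verified during that period, or mosaic analysis.

Her question uses only the first statement. Both constructs have the same promoter and differ in their cDNA, so rescue by one identifies the gene regardless of which cells supplied it. Mapping the embryonic expression or changing drivers would leave that inference unchanged.

She should use pgp-12 as planned, compare several independent lines with their nontransgenic siblings, and assign the phenotype to the gene whose cDNA restores extension.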